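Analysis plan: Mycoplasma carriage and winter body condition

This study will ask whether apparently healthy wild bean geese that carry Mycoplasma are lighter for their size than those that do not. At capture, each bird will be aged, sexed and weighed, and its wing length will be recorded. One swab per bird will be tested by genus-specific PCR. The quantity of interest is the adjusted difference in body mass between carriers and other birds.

Carrier status will be defined from a cloacal swab, rotated gently against the lining 1–2 cm inside the vent. Mycoplasmas commonly occupy this site in healthy wild geese as well as domestic flocks. The customary throat swab could label only a few percent as carriers when most birds are. That would leave a tiny positive group and a comparison group full of missed carriers, shrinking any true mass difference and widening its confidence interval.

A negative result will count only if the internal amplification control passes. Genus positives that match no species assay will be checked by 16S sequencing and retained if confirmed as Mycoplasma.

We will fit the following linear model and report the carrier coefficient with its 95% confidence interval:

Mass ~ cloacal carrier status + wing length + sex + age class + capture date.

Because the site preference rests on limited, mostly post-mortem evidence, we will seek approval to swab both sites in a subset and tabulate cloaca-only and throat-only positives. Throat results will never substitute for missing cloacal results. Any difference in mass will be reported as an association, without implying disease.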